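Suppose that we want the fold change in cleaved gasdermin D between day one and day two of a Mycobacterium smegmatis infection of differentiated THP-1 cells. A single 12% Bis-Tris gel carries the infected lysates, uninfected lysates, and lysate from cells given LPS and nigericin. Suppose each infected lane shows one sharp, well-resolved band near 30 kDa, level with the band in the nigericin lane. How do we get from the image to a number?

Start with what makes a band. The gel separates proteins by mobility, and the antibody marks any GSDMD species that carries its epitope. Within the linear range, the signal in a box is therefore background plus a contribution from every such species inside it.

That sum needs care when mycobacteria-infected THP-1 cells give a doublet at 30–32 kDa. Only the upper member matches the canonical fragment, so the lower has to be reported separately as unassigned.

Here the box holds one resolved band, and it aligns with the fragment produced by LPS plus nigericin on the same gel. The assignment is already made, and ordinary densitometry follows.

Let S be the band signal, B its local background, and L the background-corrected loading control. Subtracting B leaves the fragment's contribution, and dividing by L corrects for the amount loaded:

F = (S − B)/L.

Both days share one membrane and exposure, so the factor linking signal to amount cancels in the ratio F(day two)/F(day one). Calculate that ratio from an unsaturated image and report it as the fold change in the canonical N-terminal fragment.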